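Brighter cells, tighter binding: that is the tempting reading when blood-like amounts of albumin raise the signal from a cell-displayed protein capturing its target. But unrelated binders can brighten too, possibly through crowding, while non-binding controls stay dark and give no warning.

Likewise, strong phosphate buffer can leave bacteria growing happily in mildly acidic broth, yet greatly deepen inhibition by an organic acid, possibly through ionic strength. In both cases a bulk ingredient acts on the test and spares the control.

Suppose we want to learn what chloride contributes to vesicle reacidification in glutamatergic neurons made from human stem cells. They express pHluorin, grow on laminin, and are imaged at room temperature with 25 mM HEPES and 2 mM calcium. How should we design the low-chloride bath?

We too have a concentrated supporting ingredient, whose innocence under control conditions may end when the system is challenged. HEPES corresponds to the phosphate or albumin, and chloride removal to the added acid. The resemblance is only in pattern: without chloride, the proton pump probably stalls early, letting trapped buffer set the final pH. We could mistake that for an absolute need for chloride.

In hippocampal cultures, gluconate with 25 mM HEPES leaves a plateau that vanishes with 5 mM HEPES or with methanesulfonate, while acidification stays slow. In our cells this is only a suspicion, but equal HEPES cannot exclude it. So prepare chloride, gluconate and methanesulfonate baths at both HEPES concentrations. Measure the plateau and, using a rapid surface acid quench, the acidification rate. Credit chloride only with what holds in all four substituted baths.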